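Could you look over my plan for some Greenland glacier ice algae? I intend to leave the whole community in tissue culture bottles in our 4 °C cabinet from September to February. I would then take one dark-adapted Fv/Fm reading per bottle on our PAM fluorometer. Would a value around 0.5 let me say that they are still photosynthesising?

No. Five months at 4 °C leaves these communities with Fv/Fm near 0.5 but no measurable photosystem II electron transport. The ratio only reflects potential efficiency.

Add a rapid light curve to each reading, beginning in September. Darken the sample for at least 5 minutes, then give nine 20-second steps spanning 0–3,480 µmol photons m⁻² s⁻¹. At each irradiance E, compute rETR = 0.5 × E × (Fm′ − F)/Fm′. Compare February's maximum with September's.

Without a curve, claim only persistent variable fluorescence. Say "still photosynthesising" only for bottles with measurable transport.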